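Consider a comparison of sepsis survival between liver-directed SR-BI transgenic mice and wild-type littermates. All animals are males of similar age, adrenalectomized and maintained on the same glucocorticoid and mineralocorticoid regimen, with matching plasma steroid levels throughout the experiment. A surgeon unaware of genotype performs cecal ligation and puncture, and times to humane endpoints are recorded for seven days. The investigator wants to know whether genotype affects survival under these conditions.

Compare the genotypes directly with Kaplan–Meier curves and a log-rank test. Count each death or humane endpoint as an event, and censor animals still alive on day seven. Report survival in each group with confidence intervals, adding a hazard ratio if the hazards are reasonably proportional. If surgery took place over several sessions, stratify by session.

A more elaborate design is needed when such mice rely on their own adrenal glands. Hepatic SR-BI overexpression can then exhaust adrenal lipid and weaken the corticosterone response, producing deaths that appear immunological. Each genotype requires steroid and vehicle arms in that setting, with rescue assessed within genotype.

Here, neither group has adrenal glands, and both have the same steroid exposure. Unequal adrenal reserve therefore cannot produce a survival difference, and an added rescue experiment is unnecessary. The ordinary two-group analysis answers the question. State the result as the effect of genotype under fixed hormone support, and use measurements such as bacterial burden and cytokines to investigate its mechanism.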